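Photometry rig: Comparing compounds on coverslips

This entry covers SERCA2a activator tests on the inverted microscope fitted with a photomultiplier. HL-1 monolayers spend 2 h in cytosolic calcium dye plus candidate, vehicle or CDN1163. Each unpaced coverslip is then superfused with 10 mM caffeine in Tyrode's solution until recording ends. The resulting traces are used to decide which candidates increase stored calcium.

Reporting "percent of CDN1163" could undersell good candidates, because CDN1163 can also slow calcium removal roughly tenfold or more, possibly inflating its peak.

1. Express each rise above baseline as a percentage of that day's mean vehicle rise, so that the denominator reflects normal clearance.
2. Time every coverslip's fall from peak halfway to baseline. Under caffeine this mainly reflects Na⁺/Ca²⁺ exchange, so slowing suggests an off-target effect.
3. Flag times above twice vehicle. Check both this cutoff and CDN1163's slowing against your controls, because neither is established for this rig.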